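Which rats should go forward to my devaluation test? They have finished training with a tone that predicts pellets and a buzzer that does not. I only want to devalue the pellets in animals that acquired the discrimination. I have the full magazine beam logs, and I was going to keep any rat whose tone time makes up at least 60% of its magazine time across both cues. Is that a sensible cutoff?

**Best answer:** Rats given the same training may discriminate through longer stays, extra visits or faster arrival, so your time ratio could discard real learners.

Calculate entries, percent time and cue duration minus first-entry latency per trial, using zeros when nothing happens. Separately for each rat, standardize these across both cues and all sessions, then extract the first principal component, with higher meaning more approach. Plot and report it by cue beside the three originals. Its false-positive rate is untested, so check that any separation persists across sessions. Exclude a rat as a nonlearner only if no measure shows discrimination.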